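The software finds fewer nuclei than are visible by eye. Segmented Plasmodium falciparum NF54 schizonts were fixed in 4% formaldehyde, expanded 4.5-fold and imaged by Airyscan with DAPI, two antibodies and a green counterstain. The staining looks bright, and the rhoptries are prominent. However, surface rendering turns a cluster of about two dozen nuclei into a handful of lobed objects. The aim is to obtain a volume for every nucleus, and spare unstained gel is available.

In expanded infected red cells, the pattern produced by DyLight 488 NHS ester depends on its diluent. Plain PBS highlights concentrations of protein, including rhoptries and centriolar plaques. PBS with 3% BSA draws out the red cell membrane, parasite plasma membrane and nuclear envelope. That envelope signal can be subtracted from DAPI to separate adjoining nuclei.

Prominent rhoptries without nuclear rims suggest that BSA was left out, often to stop it competing for the ester. Raising the DAPI threshold is a poor remedy, because it shrinks the volumes being measured. Stain spare gel as follows.

1. Equilibrate the gel in PBS and block with 3% BSA for 30 minutes. Apply the primary antibodies, then wash.
2. Prepare 10 µg/mL DyLight 488 NHS ester in 3% BSA/PBS, adding secondaries and DAPI. This is the decisive step, and the earlier block cannot substitute for it.
3. Prepare the same mixture in plain PBS for a second piece of that gel. This serves as a control and supplies an organelle view.
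4. Leave both on a gentle shaker for 2.5 hours, covered, at room temperature.
5. Wash in three changes of PBS with Tween-20 for 10 minutes each, then swell again in water.
6. Acquire stacks with a 0.2–0.3 µm step, saving the diluent in the metadata.
7. Examine single planes of the BSA piece for a host outline, parasite borders and a ring around every nucleus. Brightness alone does not indicate success.
8. Subtract the NHS channel from DAPI and render the difference using an automatic threshold. Check for remaining merges, false splits and loss of nuclear interiors.
9. Report the DNA-based volumes as expanded, or divide by 4.5³, which is about 91.

Evidence for this fix is limited and the gain is unmeasured, so run the control before staining a batch. The outlines are not known to be lipid-specific. Other dyes, fixatives and organisms need separate checks, as does automated segmentation of whole cells.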